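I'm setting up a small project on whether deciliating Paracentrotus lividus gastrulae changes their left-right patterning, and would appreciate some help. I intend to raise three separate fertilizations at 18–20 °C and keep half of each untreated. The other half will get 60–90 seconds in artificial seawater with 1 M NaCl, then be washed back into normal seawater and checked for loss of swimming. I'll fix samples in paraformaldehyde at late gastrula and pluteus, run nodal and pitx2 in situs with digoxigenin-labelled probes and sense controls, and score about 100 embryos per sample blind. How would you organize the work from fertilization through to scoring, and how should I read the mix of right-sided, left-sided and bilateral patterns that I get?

Run each fertilization as a paired experiment, and read a consistent fall in right-sided expression as support for a role of cilia in setting laterality.

Split each batch at early to mid gastrula, before asymmetry appears, and give controls the same transfers in normal seawater. Confirm that swimming stops and note when it returns, since cilia regrow within hours. Fix both halves at matching stages, hybridize them together, and code the slides. Orient each embryo by its oral side, then score right, left, bilateral or absent, comparing proportions across the three pairs.

Controls should be mostly right-sided, which is normal in sea urchins. Similar numbers of left and right suggest randomization, while bilateral expression suggests failure to restrict the signal. An unchanged pattern means only that this temporary loss had no effect.

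Could salt injury or delay mimic this? It is unlikely, because embryos normally recover well from such a brief shock. Substantial damage would show as malformed larvae, and a short delay would not explain reversed sides in well-formed plutei.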